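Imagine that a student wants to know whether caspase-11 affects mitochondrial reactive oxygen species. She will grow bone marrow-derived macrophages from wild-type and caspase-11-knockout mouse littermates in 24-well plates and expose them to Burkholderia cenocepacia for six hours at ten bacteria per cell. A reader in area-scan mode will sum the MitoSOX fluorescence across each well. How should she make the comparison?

She should measure both genotypes with and without 5 mM glycine, added an hour before infection and maintained throughout, alongside matching uninfected wells.

**Question 1. Why is the scan in ordinary medium insufficient?**

Infected wild-type macrophages rupture more than caspase-11 knockouts. Summing across the well therefore compares populations with unequal lysis, and similar totals would not show that caspase-11 is dispensable. Glycine reduces wild-type lysis to roughly the knockout level, and the knockout then gives the weaker signal.

**Question 2. How does she confirm that lysis is matched?**

She collects supernatants at six hours, before loading the dye, and assays lactate dehydrogenase. For each group, she computes percent release as 100 × (sample − uninfected)/(fully lysed − uninfected). The two genotypes should give close values in glycine.

**Question 3. What should she write if wild type is brighter in glycine?**

The gap need not apply to unprotected cells, so she should name the condition. She should present fluorescence and release from both media and conclude that the signal depends partly on caspase-11 in glycine-treated macrophages.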